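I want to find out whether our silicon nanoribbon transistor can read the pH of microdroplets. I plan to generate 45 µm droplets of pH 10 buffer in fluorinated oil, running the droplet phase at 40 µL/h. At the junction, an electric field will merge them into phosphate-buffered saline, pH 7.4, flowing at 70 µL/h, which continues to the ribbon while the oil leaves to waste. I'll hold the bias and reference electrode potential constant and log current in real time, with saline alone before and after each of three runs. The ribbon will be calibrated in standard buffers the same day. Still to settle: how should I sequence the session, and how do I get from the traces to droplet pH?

Let's follow the base from syringe to ribbon. Carbon dioxide can lower its pH beforehand, so we use fresh buffer and measure it. Buffer ions barely enter fluorinated oil, but unmerged droplets carry them to waste, so we check merging on video. Each droplet holds about 48 pL, giving roughly 230 per second, and we should expect a plateau instead of individual pulses.

At the junction, the droplets become 40/110, or 36%, of the aqueous stream, and their base reacts with phosphate. Ordinary PBS has roughly 2 mM dihydrogen phosphate, supplying 140 nmol/h of acid. A 50 mM carbonate buffer would supply roughly 1,000 nmol/h of base, leaving us near pH 9.8, while a 5 mM buffer would leave us near 8. So the reading depends on buffer capacity as well as starting pH.

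Next, the streams must mix. Diffusion across 100 µm takes several seconds, and with a shorter transit the ribbon may see mostly one stream. We can check by comparing merged droplets with a premixed 40:70 solution.

Finally, the ribbon senses potential relative to the reference. Chloride-free droplets would shift a bare Ag/AgCl wire by about 12 mV, worth at least 0.2 pH units, so we use a salt-bridged reference or match the chloride.

For the session, we stabilise in saline, run salt-matched standards spanning pH 7 to 10, and record saline with the merging field on and off. We then run the premix at 110 µL/h, do the three saline-bracketed runs, and recalibrate. We subtract interpolated baseline drift and convert each plateau to pH, but that is the mixture's pH. To recover droplet pH, we need a second curve, made by sending droplets of known pH and identical buffer concentration through the same junction at the same flows. For droplets of unknown buffering, the trace alone cannot give their pH.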